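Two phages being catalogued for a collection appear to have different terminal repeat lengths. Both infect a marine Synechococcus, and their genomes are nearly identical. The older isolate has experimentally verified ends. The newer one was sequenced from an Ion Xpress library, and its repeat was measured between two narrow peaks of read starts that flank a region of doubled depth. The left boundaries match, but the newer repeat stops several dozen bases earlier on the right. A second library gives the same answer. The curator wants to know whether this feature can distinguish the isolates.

Data like these arise because each virion carries the repeat twice, while the assembler merges the copies into one region of doubled depth. Fragments from the tips of the genome share an edge and produce peaks. Those peaks show only where the sequenced fragments end. If terminal DNA is lost or underrepresented, a peak and its coverage step move inward together, and a second library made the same way can repeat the shift.

**Likely cause.** The newer repeat may have been underestimated. With this preparation, one boundary can lie about 75 bp inside the true terminus even when the other is exact. The shortfall against a verified relative is a warning of this.

**What to do.**

1. Confirm that reads bridge the contig ends, since the assembly is usually a circle cut at an arbitrary point.
2. At each base, divide mean depth over the next 100 bp by mean depth over the previous 100 bp. Find a local maximum above 1.8 followed by a minimum below 1/1.8. At each, one window must exceed 1.8 times the genome mean.
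3. Count read edges and take the strongest peak near each boundary as a candidate.
4. For both ends, place an outward-facing primer inside the repeat, 150–250 bp from the candidate. Sanger-sequence virion DNA directly, reading well beyond the predicted end. This is the decisive step because it bypasses the library.
5. Locate the point where the signal roughly halves and an untemplated A appears. One repeat copy ends there while the other continues. The terminus is the base before that A.
6. Recalculate the repeat length, then compare the isolates.

**Until then.** Do not use the difference as an identifying feature. Catalogue both ends as approximate, possibly some 75 bp further out, and the length as a likely minimum. Evidence for that figure is limited and the cause is unknown, so do not add it to a coordinate or treat it as a ceiling.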